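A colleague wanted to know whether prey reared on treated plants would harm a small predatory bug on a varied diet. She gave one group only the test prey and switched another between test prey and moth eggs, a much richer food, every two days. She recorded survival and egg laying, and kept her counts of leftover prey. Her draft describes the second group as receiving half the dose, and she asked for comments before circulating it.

Work out from the leftover counts how many prey each group actually ate. Bugs fed on moth eggs can largely wait out a two-day gap, apparently on reserves, eating only about a third as many poor prey even with nothing else available. Relative intake is r × f, where r is consumption per prey period divided by that of the prey-only group, and f is the fraction of time on prey. Expect roughly 0.3 × 0.5, or 15%. That estimate rests on one predator and food combination, so use your own counts. Milder harm could simply reflect lower exposure.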